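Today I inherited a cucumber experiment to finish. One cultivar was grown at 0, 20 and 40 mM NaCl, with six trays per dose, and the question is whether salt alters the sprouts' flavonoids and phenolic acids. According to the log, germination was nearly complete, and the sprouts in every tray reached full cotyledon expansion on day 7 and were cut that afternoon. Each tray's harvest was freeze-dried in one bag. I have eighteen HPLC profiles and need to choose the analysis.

Is one bag per tray a fair sample? It would worry me if the bags held picks made a week or so apart. Early and late sprouts can differ in phenolics despite looking alike, they can respond differently to salt, and salt can change their proportions. I would then want separate samples, with harvest cohort as a factor.

The log settles this. Everything was ready on day 7, including the salted trays, and no slower group was left to pick. The sprouts share a stage, an age and a length of exposure, so there are no cohorts to separate and the bags are the right samples.

I will go ahead with the ordinary analysis, using the tray as the replicate. For each compound and class I will run a one-way analysis of variance on dose, inspect the residuals and take logarithms if the spread grows with the mean. I will report each dose's difference from the control with a confidence interval, allowing for the number of compounds tested.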